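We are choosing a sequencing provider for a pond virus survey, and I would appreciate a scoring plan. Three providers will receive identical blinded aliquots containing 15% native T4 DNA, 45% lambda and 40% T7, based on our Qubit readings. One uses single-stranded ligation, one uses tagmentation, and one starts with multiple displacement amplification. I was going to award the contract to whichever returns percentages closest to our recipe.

A quick ranking against that recipe could reward the wrong provider. The sugar-bearing hydroxymethylcytosines in T4 apparently make Qubit read about threefold low, so your aliquots hold much more T4 than the label says. Ligation recovers it fairly well and will look inflated, at around two to three and a half times nominal. Tagmentation recovers less and may look accurate because two errors cancel. Displacement amplification should lose nearly all of it.

1. Measure thoroughly purified stocks by both absorbance and Qubit.
2. Calculate k as T4's absorbance-to-Qubit concentration ratio divided by the average ratio for lambda and T7.
3. Set the targets to 15k, 45 and 40, each divided by their sum. If k is 3, they become about 35% T4, 35% lambda and 31% T7.
4. Score the providers against those targets.

Do not let small differences decide the contract, since the evidence for the factor is limited and even ligation may under-recover T4 somewhat. If you have not shipped yet, remix by absorbance and score against that recipe without applying k.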